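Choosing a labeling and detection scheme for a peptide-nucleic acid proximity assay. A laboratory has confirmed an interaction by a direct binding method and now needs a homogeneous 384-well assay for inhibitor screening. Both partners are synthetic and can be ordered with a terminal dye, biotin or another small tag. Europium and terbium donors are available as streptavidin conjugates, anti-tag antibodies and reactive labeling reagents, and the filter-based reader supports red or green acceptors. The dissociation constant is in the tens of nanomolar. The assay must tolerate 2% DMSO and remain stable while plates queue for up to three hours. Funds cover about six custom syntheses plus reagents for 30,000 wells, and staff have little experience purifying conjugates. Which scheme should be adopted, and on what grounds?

I would use TR-FRET with FLAG-tagged peptide, europium anti-FLAG and the shortest Alexa 647-labeled nucleic acid that binds. This requires no conjugation in house, suppresses compound fluorescence, and generally tolerates 2% DMSO and three hours in sealed plates. Biotin-streptavidin may suit your pair, but with basic peptides and RNA it can give a bright, nonspecific signal that hides inhibitors, whichever partner carries the biotin.

Order six HPLC-purified syntheses: FLAG peptide, biotinylated peptide with a spacer, labeled wild-type and binding-site mutant nucleic acids, and both unlabeled competitors. Cross-titrate in 20 µL with 0.01% Tween-20, starting near 20 nM of each partner and 2.5 nM antibody, or 8 nM peptide with 2 nM europium-streptavidin. Choose on signal loss with the mutant, complete competition and Z′ above 0.5 after three hours in DMSO, even if the winner is dimmer.

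If competition is poor, lower the peptide loading. If signal is too weak, label the other end. Terbium with fluorescein is a cheaper labeling alternative, but suffers more compound interference.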